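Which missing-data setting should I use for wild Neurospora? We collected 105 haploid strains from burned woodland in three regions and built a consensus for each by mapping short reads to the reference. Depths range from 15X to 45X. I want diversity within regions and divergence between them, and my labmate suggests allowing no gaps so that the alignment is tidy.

Allow gaps. Variable sites fail most often, so demanding 105 successful calls could erase most polymorphism while hiding the real trouble, which is that shallow strains look too much like the reference.

Plot depth against distance to the reference and to a panel equally related to your regions. Keep strains above the depth where distance levels off. Then average pairwise distances within and between regions, using every site called in both strains, including invariant ones. Use shallower strains only for relative comparisons with strains of matching depth, over the same genomic intervals.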